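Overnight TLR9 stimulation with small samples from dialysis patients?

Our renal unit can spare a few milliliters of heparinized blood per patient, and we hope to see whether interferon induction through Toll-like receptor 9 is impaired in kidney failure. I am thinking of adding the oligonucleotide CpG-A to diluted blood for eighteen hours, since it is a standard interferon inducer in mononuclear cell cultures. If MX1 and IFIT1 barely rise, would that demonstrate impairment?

Best answer: People commonly choose a stimulus from its behavior in mononuclear cells and blame a flat result on the disease, but that assumes the stimulus works in blood. In healthy adult blood in acid-citrate-dextrose, a different oligonucleotide, CpG-C, induces mostly inflammatory genes at six hours, without the interferon signature it gives in isolated cells. That result is not uniform across labs, and your reagent, anticoagulant, timing and patients could tip things either way. If yours behaves similarly, you could mistake an assay limitation for an immune defect.

Run a pilot with one healthy volunteer and two patients. Compare heparinized blood with matched mononuclear cells, using three CpG-A doses, medium alone and the small-molecule TLR7/8 agonist R848. At eighteen hours, call IFIT1 and MX1 induced if they reach twice that person's medium-only value.

Judge the assay by the healthy sample. If R848 fails in that blood, troubleshoot first. If CpG-A fails in both preparations, check the stock, dose and delivery. If it works in blood, use that dose for the study. If it works only in isolated cells, try those first.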